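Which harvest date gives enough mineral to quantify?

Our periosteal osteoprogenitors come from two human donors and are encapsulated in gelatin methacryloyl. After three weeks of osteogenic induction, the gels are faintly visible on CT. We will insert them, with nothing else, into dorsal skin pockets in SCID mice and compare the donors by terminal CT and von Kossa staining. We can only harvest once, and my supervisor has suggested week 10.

The usual response to a faint signal is to wait longer so that mineral accumulates, but your implants may be losing it while you wait. Without an osteoinductive factor, these gels can show mineral in weeks 1 to 3 and almost none after about week 5. At week 10, both donors could look equally negative.

Harvest by week 3, with live scans at weeks 1 and 2 if possible. Strengthen the starting signal by adding supersaturated calcium and phosphate for the first three days of induction, and check by CT before surgery. That treatment can precipitate mineral chemically, so include cell-free gels when comparing donors.

The timing is not firmly established, so first scan a few implants from each donor weekly through week 5. Use a hydroxyapatite phantom and a constant threshold, and calculate retention as (mineralized volume × mean density) divided by its baseline value. Harvest ahead of any substantial decline, and let von Kossa confirm the scans.

Keep week 10 only if you add BMP-2 at implantation, accepting that host cells may then contribute mineral.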